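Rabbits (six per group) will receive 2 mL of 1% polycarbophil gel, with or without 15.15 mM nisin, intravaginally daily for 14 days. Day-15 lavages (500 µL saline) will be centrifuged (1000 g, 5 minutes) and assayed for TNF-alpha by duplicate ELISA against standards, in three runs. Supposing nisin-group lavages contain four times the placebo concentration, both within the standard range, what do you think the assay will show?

Let's follow a TNF-alpha molecule out of the rabbit. It is washed into saline about a day after the last dose, along with mucus, cells and leftover gel. Five minutes at 1000 g pellets cells and clumps, while our soluble protein stays in the supernatant. With ordinary cold handling, it has little time to degrade before meeting the capture antibody.

Could acidic polycarbophil trap it or weaken antibody binding on the way? Possibly a little, but both groups receive the same gel, and a shared proportional loss leaves the ratio intact. To erase the difference, we would need recovery to be four times worse in the nisin group.

So we should consider nisin itself, which starts at roughly 50 mg/mL. By now it has been through a day of leakage and breakdown, followed by dilution in saline and assay buffer. It acts on membranes, with no particular reason to mask TNF-alpha or bridge the antibodies, and most of it is washed away before colour develops. Interference on that scale is unlikely.

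With rabbit-reactive antibodies and both groups within the standards, we should read roughly four times as much TNF-alpha in the nisin lavages as in placebo, across all three runs.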